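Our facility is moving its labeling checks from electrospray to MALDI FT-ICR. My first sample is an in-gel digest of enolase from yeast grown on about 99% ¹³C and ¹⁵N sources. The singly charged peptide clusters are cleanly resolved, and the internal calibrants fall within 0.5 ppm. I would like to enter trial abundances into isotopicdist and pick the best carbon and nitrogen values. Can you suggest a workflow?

Build it around emass or another direct centroid calculator. Whatever the ion source, merely changing isotopicdist's abundances can displace heavily labeled peptide peaks by 5 ppm or more, ten times your calibration error. Support for that figure is limited, so verify your calculator: complete labeling must add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass.

Add the proton, then minimize normalized intensity RMSE across a grid of both enrichments. Match within 1 ppm, because at 2–5 ppm incorrect combinations also fit well.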